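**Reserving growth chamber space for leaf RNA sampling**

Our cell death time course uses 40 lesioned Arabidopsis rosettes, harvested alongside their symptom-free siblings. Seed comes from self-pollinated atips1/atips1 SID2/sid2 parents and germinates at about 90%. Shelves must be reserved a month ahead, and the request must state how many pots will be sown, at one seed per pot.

1. Find out whether SID2/sid2 plants develop lesions in the atips1 background before reserving. Although sid2 is listed as recessive, it suppresses this trait dominantly. Support is limited to one pairing of alleles, so induce a few genotyped heterozygotes beside atips1 controls.
2. Budget for a lesioned fraction of p = 0.25 unless that check shows otherwise. Only the quarter with two working SID2 copies should respond. Budgeting for 0.75 leaves you with a third of the tissue you expected.
3. Solve Np − 2√(Np(1−p)) ≥ 40 for the plant number N, so that chance leaves you short only about once in forty sowings. You need about 212 plants, so request 240 pots to cover germination.
4. Add room for single-mutant controls, and induce everything at the same age under the same lighting. This separates suppression from weak induction.
5. Genotype symptom-free siblings before pooling their RNA, because about two thirds will be heterozygotes.
6. Plan NahG families separately, since that transgene can give partial rescue and different ratios.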